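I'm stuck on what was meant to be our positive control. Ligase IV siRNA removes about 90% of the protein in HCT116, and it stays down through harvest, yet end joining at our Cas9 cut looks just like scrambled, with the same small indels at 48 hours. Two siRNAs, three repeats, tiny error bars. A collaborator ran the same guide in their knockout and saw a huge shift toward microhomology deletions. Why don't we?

Most likely, the remaining 10% of ligase IV is enough. A break needs very few molecules, so a 90% drop on the blot may be a much smaller drop at the cut. Cas9 also gives cells only a few breaks with two days to fix them, so ligase that arrives late could still leave the same indels. Your collaborator's knockout has none, which forces repair through microhomology. With two siRNAs agreeing, more repeats won't change this.

The cleanest fix is to borrow their knockout and its parental line and run both through your own transfection and analysis. Meanwhile, try a DNA-PKcs inhibitor as your positive control, such as 1 µM AZD7648 or 1 to 2 µM M3814, from Cas9 delivery until harvest. You should see fewer 1 bp insertions and tiny deletions, and more microhomology deletions. If the control has to be ligase IV itself and you can't get their cells, make a CRISPR knockout, which HCT116 tolerates.

If the knockout or inhibitor also looks like scrambled, suspect the readout. A short amplicon or narrow analysis window can discard larger deletions, so put their raw reads through your pipeline and match their primers and harvest time.

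The same caution applies to any other siRNAs in this experiment, since an unchanged indel pattern after knockdown won't rule a gene out. To see whether a protein still arrives, run ChIP-qPCR beside the cut at several times during repair, alongside scrambled.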